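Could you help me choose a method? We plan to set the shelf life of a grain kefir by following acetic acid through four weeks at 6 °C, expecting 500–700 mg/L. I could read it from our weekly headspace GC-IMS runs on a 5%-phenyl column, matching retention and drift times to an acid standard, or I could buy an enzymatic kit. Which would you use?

Your first option identifies one ingredient of a mixture by its resemblance to a pure reference. A reference shows where a compound would appear, but not what else appears there. If the target responds weakly, a neighbour can supply the whole signal.

Kefir's yeasts make ethyl acetate and its bacteria make diacetyl, and together these can imitate three acetic acid peaks. The acid itself can go undetected even at 700 mg/L. You might therefore base the shelf life on aroma changes recorded as souring.

Use the kit. The overlap occurs on some setups and not others, for unknown reasons, so check yours before naming those GC-IMS peaks. Run acetic acid, ethyl acetate, diacetyl and ethanol separately. Then run a similar fermented milk with little yeast and at least as much assayed acid. If it lacks the peaks, the acid probably isn't their source in your kefir. Should diacetyl overlap the acid, try a drift tube near 120 °C or a polar column, and rerun the standards.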